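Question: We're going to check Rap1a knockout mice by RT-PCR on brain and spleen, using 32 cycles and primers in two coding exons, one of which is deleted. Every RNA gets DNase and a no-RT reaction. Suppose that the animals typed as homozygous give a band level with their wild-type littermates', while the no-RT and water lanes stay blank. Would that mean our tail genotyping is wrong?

Best answer: Most people would blame leftover genomic DNA, but blank no-RT lanes would dispose of that.

I'd focus on the fact that you are naming a molecule from how far it travels. Different molecules can travel alike, and when one matches expectations, nobody looks for another. Protein chemists meet this on sizing columns, where a compact or dissociating six-subunit assembly can emerge at the four-subunit position and seem to confirm a published structure.

Your expected molecule is Rap1a cDNA, and the alternatives come from two retrocopies, old spliced Rap1a messages inserted elsewhere in the mouse genome. They survive the deletion and are transcribed. Reading their product as Rap1a would have you overrule correct genotypes and perhaps cull good breeders.

So no: a real Rap1a knockout can give a wild-type-sized band with clean controls, because the copies still carry the primer site you deleted, as well as the other one. Before running anything, search the genome with the spliced mRNA, align the intronless hits, and pick a restriction site present only in the parent's amplicon. Compare digested and undigested products from both genotypes, including pure parental product to show that cutting is complete. The fragments should vanish in knockouts while the uncut band remains. Clone that product and sequence several inserts, since both copies may be there. Reopen the genotyping if you find parental sequence.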